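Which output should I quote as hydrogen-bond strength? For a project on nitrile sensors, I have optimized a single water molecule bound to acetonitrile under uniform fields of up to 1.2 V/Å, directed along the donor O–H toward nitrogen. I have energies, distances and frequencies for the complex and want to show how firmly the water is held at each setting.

A field stabilizes the separate molecules as well as the complex, and it can strengthen binding without shortening the contact. So optimize each monomer, dipole aligned, at every field, and quote D(F) = E_water(F) + E_acetonitrile(F) − E_complex(F). Higher values mean a firmer hold.

Use the donor O–H red shift as qualitative backing. It generally follows binding above about 0.5 V/Å, but around there it can occur with unchanged or slightly weaker binding. Evidence for that cutoff is limited, so compare both curves for your complex and give D the final say.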